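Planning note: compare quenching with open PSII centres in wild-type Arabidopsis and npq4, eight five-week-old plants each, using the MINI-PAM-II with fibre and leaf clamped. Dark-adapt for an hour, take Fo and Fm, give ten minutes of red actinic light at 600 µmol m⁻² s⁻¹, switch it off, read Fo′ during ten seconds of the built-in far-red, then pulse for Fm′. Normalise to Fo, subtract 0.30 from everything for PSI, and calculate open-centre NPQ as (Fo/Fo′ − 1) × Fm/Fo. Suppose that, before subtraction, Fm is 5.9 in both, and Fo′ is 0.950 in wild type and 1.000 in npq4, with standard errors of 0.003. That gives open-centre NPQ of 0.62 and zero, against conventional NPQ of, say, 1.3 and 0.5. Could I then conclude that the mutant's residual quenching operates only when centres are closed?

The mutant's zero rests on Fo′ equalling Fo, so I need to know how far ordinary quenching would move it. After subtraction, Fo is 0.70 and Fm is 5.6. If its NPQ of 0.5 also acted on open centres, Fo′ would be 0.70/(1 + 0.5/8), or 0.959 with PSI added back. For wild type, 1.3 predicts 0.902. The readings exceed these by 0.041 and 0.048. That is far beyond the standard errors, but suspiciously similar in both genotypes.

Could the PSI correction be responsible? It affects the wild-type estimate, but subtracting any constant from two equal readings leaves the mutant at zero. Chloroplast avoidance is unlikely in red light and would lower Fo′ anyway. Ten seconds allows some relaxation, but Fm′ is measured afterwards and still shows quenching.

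A similar excess in both genotypes makes me look at what differs between the two readings in every leaf. Fo′ follows strong light, so some centres may be damaged or still closed. It is also read with the far-red lamp on, whereas Fo is not, and I have assumed that the instrument responds identically in both conditions.

Nothing in these numbers shows that assumption to be wrong. Only experimental evidence, and so far not much of it, indicates that this fluorometer's built-in far-red can slightly raise the measuring-light intensity, inflating Fo′ with no change in the leaf. I do not know the size on my unit, but I can work out the sensitivity. Each 1% of inflation hides about 0.11 of open-centre NPQ in the mutant, so a few percent would conceal much or all of the possible 0.5, however small the standard errors.

I would therefore not conclude that the residual quenching needs closed centres. I would first clamp an inert fluorescent standard in place of the leaf, toggle far-red at my experimental settings, and divide every reading taken under far-red by the ratio of on to off before subtracting 0.30. If the corrected mutant value stayed near zero, I would check that longer far-red lowers Fo′ no further, and even then report only no detectable net quenching of Fo.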